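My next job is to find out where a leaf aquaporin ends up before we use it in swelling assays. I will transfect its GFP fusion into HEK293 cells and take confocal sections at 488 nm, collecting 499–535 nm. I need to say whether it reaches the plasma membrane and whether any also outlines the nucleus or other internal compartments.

An aquaporin with a possible second location makes me think of leaf protoplasts, where a plasma membrane fusion can seem to label the chloroplast envelope too. That misleading outline is light from the chloroplast itself. My hosts are human cells, which contain no plastids, and expressing a leaf protein will not give them any. That source of error is absent, so I have no reason to book lifetime imaging or narrow the detection window.

I need only the everyday controls. Mock-transfected cells, viewed with the same laser power and gain, will show the general background. A surface stain will define the plasma membrane, and an endoplasmic reticulum marker will help me interpret a ring around the nucleus. Single-label dishes will reveal any crosstalk between channels. I will favor moderately expressing cells, since heavy expression can leave membrane proteins backed up inside, and I will repeat the transfection.

I will use the standard GFP settings and record each compartment where the signal exceeds the mock level and follows its marker.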